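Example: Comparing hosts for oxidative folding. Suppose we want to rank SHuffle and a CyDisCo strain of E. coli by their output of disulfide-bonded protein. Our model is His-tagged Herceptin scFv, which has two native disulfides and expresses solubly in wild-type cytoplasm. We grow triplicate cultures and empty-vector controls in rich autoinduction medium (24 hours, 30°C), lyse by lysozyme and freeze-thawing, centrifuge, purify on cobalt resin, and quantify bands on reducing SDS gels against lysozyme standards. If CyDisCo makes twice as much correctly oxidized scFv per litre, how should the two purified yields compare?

If this comparison gave the wrong ranking despite clean empty-vector lanes and good standards, the fault would lie in equating purified protein with oxidized protein. Centrifugation selects for solubility, cobalt resin selects for the His tag, and a reducing gel erases any difference in disulfide state. None of these steps establishes that the two bonds formed.

That would matter little for a protein that aggregates or is degraded unless oxidized, since solubility would then report on folding. This scFv, however, is soluble in wild-type cytoplasm, where stable disulfides rarely form. Reduced molecules can therefore be expected to survive and purify, and they could make up much of either band. As an illustration, two hosts might each yield 100 mg per litre, with 80% correctly oxidized in one and 40% in the other. The bands would match despite a twofold difference in the desired product.

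Simply switching to non-reducing gels would leave a second problem. Air can oxidize cysteines held close together in a folded domain during lysis and purification, crediting the host with bonds formed afterwards.

The purified yields therefore need not differ twofold. They will mainly reflect soluble expression, and could be similar or even favour SHuffle. To rank the hosts, block free thiols with N-ethylmaleimide before lysis, measure the fraction with both disulfides by intact mass, confirm pairing by non-reducing peptide mapping, and multiply that fraction by the yield. A wild-type host expressing the scFv would show the background, and a model protein that needs its disulfides for solubility would make yield a better proxy.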